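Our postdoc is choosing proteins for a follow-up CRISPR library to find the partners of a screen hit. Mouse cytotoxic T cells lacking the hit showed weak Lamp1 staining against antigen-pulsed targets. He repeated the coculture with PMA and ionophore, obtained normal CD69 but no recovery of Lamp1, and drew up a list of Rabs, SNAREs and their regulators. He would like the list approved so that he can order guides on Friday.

Hold the order, because the list assumes a location for the defect that he has not established. His stimulants bypass the TCR, yet much of the secretion can still depend on integrins gripping the target. A talin-like defect would give these results, even with normal centrosome polarisation, and his library would miss the relevant partners.

He should measure 90-minute Lamp1 in both genotypes with nothing, drugs (10 ng/mL PMA, 1 µM A23187), targets, and both. The value for both minus the value for drugs estimates target-dependent release. Alongside this, he should measure the fraction of all T cells forming conjugates.

If the knockout selectively loses target-dependent release or conjugates poorly, he should test ICAM-1 adhesion and integrin pulling, and include integrin regulators and actin linkers. If contact is intact and drugs-only release falls against clearly responding controls, his trafficking list is justified.

Laboratories disagree on how general this integrin dependence is, so he should check it with 10 µg/mL anti-LFA-1 and an isotype control, using ICAM-1-positive targets.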